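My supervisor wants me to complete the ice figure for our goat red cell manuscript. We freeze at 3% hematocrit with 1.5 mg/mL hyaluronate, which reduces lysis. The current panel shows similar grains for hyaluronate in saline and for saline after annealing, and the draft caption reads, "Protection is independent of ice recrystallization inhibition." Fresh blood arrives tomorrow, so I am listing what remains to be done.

That caption claims more than the panel shows. Hyaluronate can look inert in saline yet restrain ice growth when red cells are there. The evidence is slight and may not extend to goat cells at our density, so I have to look.

The figure needs four panels: the present two, washed cells in saline, and washed cells with 1.5 mg/mL hyaluronate. I will match the cell pair at 3%, then repeat at 1% and 8%.

For each, I will drop 6 μL from about 1.5 m onto a −78 °C slide and hold it at −8 °C for 20 minutes. Averaging the ten largest crystals per field gives G. With at least three independent replicates, I can test the polymer-by-cell interaction on log G. Cell-dependent inhibition requires G(hyaluronate + cells)/G(cells) to be clearly less than one and less than G(hyaluronate)/G(saline).

An effect confined to 8% would not establish one in our frozen samples. For now, my caption becomes, "Hyaluronate alone did not detectably inhibit recrystallization; its activity with cells has not been tested."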